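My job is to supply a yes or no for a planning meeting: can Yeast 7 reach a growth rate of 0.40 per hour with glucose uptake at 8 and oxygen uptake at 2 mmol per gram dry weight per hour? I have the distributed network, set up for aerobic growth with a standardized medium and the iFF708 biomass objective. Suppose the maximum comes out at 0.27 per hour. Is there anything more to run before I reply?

These settings make me pause. With this medium and objective, Yeast 7 overpredicts aerobic growth when glucose uptake is high relative to oxygen, even with both constrained. A high-flux loop through mitochondrial aspartate transport is responsible, as it is in Yeast 6 and iAZ900. If I were predicting a culture's growth rate, I would keep both constraints and set r_1117 to (0, 0) before thinking about ATP maintenance.

But I am only being asked whether the model can reach 0.40, and its maximum would already be below that. Could closing the reaction change the answer? Closing it discards every flux distribution that uses it and creates no new ones. Anything the blocked model can do, the open model can do too. The maximum can therefore stay where it is or fall. If the open network stops at 0.27, the blocked one stops at 0.27 or lower, and both miss the target.

So the ordinary calculation is enough. First I'll confirm that the medium and objective are the ones requested. Next I'll check that the glucose and oxygen bounds correspond to uptakes of 8 and 2, with the right units and with uptake entered as negative exchange flux. Then I'll maximize growth and make sure the solver reports an optimal solution. Finally I'll compare that value with 0.40.

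A maximum above the target would be another matter, because the success might depend on the loop, and I would close the reaction before saying yes. A shortfall needs no second run, since the model has failed with every route at its disposal.

Given 0.27, I'll leave the network as it is and tell the meeting that Yeast 7 cannot reach 0.40 per hour at these uptakes.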